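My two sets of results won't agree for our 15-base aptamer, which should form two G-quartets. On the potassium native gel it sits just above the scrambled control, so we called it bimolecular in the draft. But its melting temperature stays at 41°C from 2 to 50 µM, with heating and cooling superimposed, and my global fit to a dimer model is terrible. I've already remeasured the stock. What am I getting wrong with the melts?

Probably nothing. A melting temperature that stays constant over a 25-fold concentration range, with no hysteresis, is strong evidence for an intramolecular fold. A dimer with a typical enthalpy for this size would shift by around ten degrees or more, so your fit is most likely failing because the model is wrong.

The weak link is the gel assignment. Native mobility depends on shape and effective charge as well as strand number. Loop topology alone can put a two-quartet monomer slightly behind an unfolded strand, where dimers also run, so that position cannot distinguish them. The scramble may also form a hairpin and run fast.

Here is what I'd do before revising the draft.

1. Refit the melts to a unimolecular two-state model with sloping baselines. One enthalpy and one melting temperature should describe every concentration, and the normalised curves should overlay.
2. Repeat the gel over 2 to 50 µM with a poly-dT ladder and a known two-quartet monomer of similar length, such as the thrombin-binding aptamer (if that is your aptamer, it is already well established as monomeric). Keep potassium in the gel and tank, and run it cold, because a warm gel will partly unfold something melting at 41°C. A single unchanging band supports your melts even if it trails the standard, which may fold differently, whereas a slower band that grows with concentration indicates some association.
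3. If you have NMR access, look for eight imino peaks, several above 12.0 ppm, that vanish immediately in D2O. Stacked multimers resonate mostly below 11.7 ppm, and their buried quartets retain some signals overnight. Treat this as supporting evidence, since loop pairing may alter these patterns, and stay near 50 µM, since multimers can appear at usual NMR concentrations.
4. If the result remains ambiguous or a reviewer wants direct stoichiometry, use analytical ultracentrifugation or size exclusion with multi-angle light scattering in your potassium buffer. This also tests for folded monomers that stack weakly and separate before melting, which mainly matters if your gel samples were more concentrated or saltier than your melts.

Unless those checks show association, replace "bimolecular" with something like "Reversible, concentration-independent melting between 2 and 50 µM supports an intramolecular quadruplex", and report the gel mobility without assigning a strand number from it.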